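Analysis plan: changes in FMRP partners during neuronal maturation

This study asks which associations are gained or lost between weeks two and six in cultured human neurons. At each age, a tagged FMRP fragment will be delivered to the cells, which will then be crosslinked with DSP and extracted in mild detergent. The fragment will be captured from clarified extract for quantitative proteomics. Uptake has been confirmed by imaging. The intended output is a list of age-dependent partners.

Most people would begin with 0.5–2 mM DSP and try a few twofold dilutions if yields were poor. Such doses can send most of an FMRP fragment into the discarded pellet, and even 50 µM lies above the expected soluble window of 1–10 µM. An apparent effect of age could then reflect unequal extraction. We will therefore adopt 10 µM provisionally and fix the dose before collecting proteomic samples.

**Pilot.** Cultures of each age will receive 0, 0.5, 1, 5, 10, 25, 50 or 100 µM DSP. The 100× stocks will come from a fresh 10 mM solution (4.04 mg/mL) in dry DMSO. Cell density and volume per cell will be held constant throughout the study. Washed neurons will be treated in PBS for 30 minutes at room temperature and quenched in 20 mM Tris, pH 7.5, for 15 minutes. The extraction buffer will contain 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol.

**Decision rule.** Equal cell equivalents of pellet and supernatant will be immunoblotted under reducing conditions for the fragment and endogenous FMRP. For each, we will plot R = pellet signal / soluble signal against concentration. We will select the highest dose preceding a clear rise in either R over its no-DSP baseline at either age. A rise at 0.5 µM will prompt a lower series.

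**Verification.** Support for this range is narrow, and soluble bait may simply be uncrosslinked. We will therefore inspect non-reducing gels for larger species and compare partner recovery against a no-DSP pulldown. Bait enrichment must be confirmed before acquisition.

**Comparison of ages.** At least three replicates per age will be scored against identically crosslinked, fragment-free neurons. Enriched proteins will be compared between ages relative to recovered bait and reported as associations that may be indirect or RNA-mediated.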